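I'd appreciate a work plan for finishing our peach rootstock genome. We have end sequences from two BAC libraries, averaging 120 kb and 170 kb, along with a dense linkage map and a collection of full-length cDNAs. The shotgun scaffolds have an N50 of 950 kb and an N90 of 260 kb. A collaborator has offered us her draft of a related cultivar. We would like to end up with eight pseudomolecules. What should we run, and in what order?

You can start with the BAC pairs. The thing to check beforehand is how the inserts compare with your scaffolds. When scaffolds are only a quarter to a sixth of the insert length, pairs reach past the adjacent pieces and build chains that thread through one another, overstating the genome's size. In that case, you would first use your collaborator's draft to order and orient neighbors. Your N90 of 260 kb exceeds even the larger insert, so very little of your sequence can be skipped, and you can leave that stage out.

1. Trim vector and poor-quality bases from the BAC ends and align them to your scaffolds. Keep clones whose two ends each have one clear location.
2. Measure the mean and spread of each library's insert size from pairs that fall within a single long scaffold.
3. Make joins with the 120 kb library. Ask for two or more separate clones with compatible directions and distances, and leave a junction open if well-supported links disagree.
4. Estimate each gap as the mean insert size minus the lengths that the clone covers on the two scaffolds.
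5. Repeat the joining and gap estimation with the 170 kb library.
6. Locate your markers, then order and orient the super-scaffolds along the eight linkage groups. Flag the orientation as unknown wherever recombination does not separate the markers.
7. Add up the super-scaffold spans and compare the sum with a genome size estimated from the starting scaffolds and unassembled reads. A large surplus would be a reason to inspect the joins.
8. Graph map distance against sequence position for each chromosome, and review the clone support at any disagreement. If your collaborator's independently built draft shows the same conflict, suspect the map.
9. Finally, count the cDNAs that align intact to the pseudomolecules, and verify that the leftover scaffolds carry few genes.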